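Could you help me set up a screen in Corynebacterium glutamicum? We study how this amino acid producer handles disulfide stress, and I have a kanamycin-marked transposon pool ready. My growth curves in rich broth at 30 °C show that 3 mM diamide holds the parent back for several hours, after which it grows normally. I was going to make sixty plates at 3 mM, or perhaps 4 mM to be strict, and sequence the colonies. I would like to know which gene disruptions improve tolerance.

A culture's recovery from diamide does not show that a single cell can grow at that concentration. Thiols consume the compound, so your curves probably reflect the time a whole population takes to remove it. An isolated cell on a plate is continually resupplied from the surrounding agar. Both of your proposed doses could therefore prevent even useful mutants from forming colonies.

Begin with a small agar series centred on a tenth of your broth dose: 0, 75, 150, 300, 450 and 600 µM. The tenfold reduction is a rough guide from Bacillus subtilis and may not fit your organism, which is what this series will check. Pour fresh plates, protect them from light, and reproduce the planned screen's medium, kanamycin, pretreatment and inoculum.

Look for well-separated colonies with no satellites at about 40 hours, using the diamide-free plate to confirm that this is long enough for your strain. A twofold error either way can spoil the selection, so fill in intermediate doses if necessary. If only the control grows, reduce the concentration, since prolonged incubation risks spontaneous mutants. If all plates are crowded, extend the series upward.

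Next, titre the pool on kanamycin alone. Viable count per mL × mL spread per plate × plate number gives the cells screened, a ceiling on independent insertions. Let that figure and the pilot's colony yield decide whether you need sixty plates. Collect colonies at roughly 16, 24 and 40 hours onto kanamycin plates lacking diamide.

Before sequencing, put every isolate back into broth, as many will resemble the parent. Try 10 µL of density-matched overnight culture in 200 µL at 3 mM, with three or more parent wells per plate, and measure time to OD600 0.5 over 30 hours. Retain those more than one standard deviation ahead of the parental mean, ranked by mutant time over parent time.

Finally, map those insertions and test clean deletions across several doses before assigning tolerance to any gene.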